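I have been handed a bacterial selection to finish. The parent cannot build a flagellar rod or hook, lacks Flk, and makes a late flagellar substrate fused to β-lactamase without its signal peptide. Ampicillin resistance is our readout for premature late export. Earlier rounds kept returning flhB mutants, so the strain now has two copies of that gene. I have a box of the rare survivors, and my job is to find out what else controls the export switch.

Ampicillin rewards any route to the periplasm. With recessive flhB mutants masked, perhaps half my survivors could be secY (prl) mutants sending the unchanged reporter through Sec. That share is uncertain, so I will delete fliP in every isolate and sequence secY wherever resistance persists.

For the rest, I will sequence fliQ, fliP and fliR before hunting new regulators. A partly defective pore probably slows FliK enough to trigger switching with nothing to measure. Deleting fliK or restoring flk should each block that export, so needing FliK would not prove that a structure exists.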